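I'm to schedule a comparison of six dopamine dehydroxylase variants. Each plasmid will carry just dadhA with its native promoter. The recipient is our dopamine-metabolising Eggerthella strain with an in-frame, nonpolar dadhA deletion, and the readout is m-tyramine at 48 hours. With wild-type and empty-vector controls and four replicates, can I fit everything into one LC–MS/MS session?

One session is enough only if so small an insert can restore the reaction. A gene moved by itself may be cut off from collaborators whose names give no hint of their importance. In Gordonibacter, even all three subunits with their regulators are inactive without dadhD–H, which probably help to build and power the enzyme. There I would allow time to clone the whole co-induced cluster.

For that failure to arise, though, something must be left behind. My recipient is the cluster's own strain, lacking only dadhA, with downstream expression preserved. The other subunits, regulators and accessory genes are all still on its chromosome.

The single-gene plasmids can stand. Eight strains with four independent cultures each make 32 samples, so I'll book one session for those, plus standards and blanks.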